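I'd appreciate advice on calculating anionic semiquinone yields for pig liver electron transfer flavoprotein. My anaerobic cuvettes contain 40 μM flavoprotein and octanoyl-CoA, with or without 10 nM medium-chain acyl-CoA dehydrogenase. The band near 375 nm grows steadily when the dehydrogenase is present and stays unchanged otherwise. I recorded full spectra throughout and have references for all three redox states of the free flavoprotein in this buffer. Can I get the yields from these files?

Yes, fit them with the references you have. Free-protein spectra become unreliable when a substantial share of the semiquinone sits in a complex, because a bound partner can reduce its absorbance and conceal radical formation. Your dehydrogenase is at 10 nM against 40 μM flavoprotein. Even allowing four sites per tetramer, it could occupy only 0.1% of the flavoprotein at once. Essentially all the radical you observe is free, so binding gives you no reason to arrange separate spin counting.

Correct for the buffer and substrate background, then fit roughly 340 to 550 nm at every time point as a nonnegative combination of oxidized, semiquinone and hydroquinone spectra. Retain the hydroquinone term, since any fully reduced flavin would pull down a reading taken at 375 nm alone. With references expressed as molar absorptivities, divide the coefficients by path length to obtain concentrations.

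Verify that total flavin stays constant and inspect the residuals for drift or scattering. Report endpoint semiquinone divided by 40 μM for each cuvette, and take the difference as the yield due to the dehydrogenase.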